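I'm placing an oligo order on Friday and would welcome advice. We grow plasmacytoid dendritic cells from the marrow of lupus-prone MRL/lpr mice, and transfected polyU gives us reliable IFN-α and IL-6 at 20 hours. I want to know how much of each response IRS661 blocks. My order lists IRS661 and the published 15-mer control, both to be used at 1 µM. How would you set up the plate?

Change the order first. That 15-mer can provoke both cytokines by itself and push polyU-driven IL-6 upward, making IRS661 look more effective than it is. You could easily miss this because polyU-driven IFN-α may stay put. The evidence is slim, so let your own strain settle which control is usable.

Buy two scrambles of IRS661, each 20 bases long, fully phosphorothioated and matched in composition. Break up the 5′ inhibitory motif without introducing CpGs or strings of guanines.

Assign rows to vehicle, IRS661 and each scramble, with every oligo at 1 µM. Assign columns to medium, transfection reagent only and complexed polyU. Read both cytokines everywhere, and repeat with independent cultures.

Keep a scramble that is silent without polyU and closely matches vehicle with it. Discard one that stimulates. If one suppresses, reduce its dose and the antagonist's together, and recheck whenever you raise the dose.

Then subtract unstimulated vehicle and calculate inhibition as 1 − (IRS661 response / vehicle response). Using your scramble as the reference should give essentially the same answer.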